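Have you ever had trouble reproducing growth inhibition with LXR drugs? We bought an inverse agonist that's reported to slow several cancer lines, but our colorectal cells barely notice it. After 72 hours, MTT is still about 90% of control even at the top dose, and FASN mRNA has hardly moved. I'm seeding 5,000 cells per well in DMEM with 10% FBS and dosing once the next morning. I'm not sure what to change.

I don't have bench experience of my own, but the first thing I'd change is the 10% FBS. It supplies lipids that let cells tolerate reduced lipogenesis, and it binds hydrophobic drugs, lowering the free concentration. With FASN barely moving, you also need to establish that the compound is engaging LXR.

Compare your current medium with 1 to 2% FBS and with 5% lipid-depleted serum, switching after the cells attach. Run a dose series from 10 nM to 10 µM, with a matched 0.1% DMSO control in each medium. Check for crystals at the top dose, as these compounds can precipitate.

Alongside that, measure ABCA1, SREBP1c and SCD mRNA at 24 hours, since FASN has several other regulators and can be a sluggish readout. Include an agonist, such as 100 to 300 nM T0901317, with and without your compound. If the agonist induces these genes and your compound can't block it even in low serum, suspect the stock, and make a fresh one or try another lot. If the agonist does nothing either, check LXRα and LXRβ expression, as your line may respond poorly. If the genes fall only in reduced or depleted serum, the medium was the obstacle. If your compound alone raises them above vehicle, it may be a partial agonist in your cells despite its label, so compare it with another inverse agonist, such as SR9238 at up to 1 µM.

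The growth assay may also be hiding a modest effect. Fast colorectal lines seeded at 5,000 per well in a 96-well plate can be confluent by your endpoint, allowing treated cells to catch up. Seed 1,000 to 2,000, replace medium and drug every 48 hours, and read at five to six days. Use cell counts or crystal violet, because MTT reflects metabolism as well as cell number. A 10 to 14 day colony assay is a more sensitive fallback.

Include one sensitive line from the original paper under its published conditions, if you can get it. If that line responds while yours keeps growing despite clear target repression, your cells probably don't depend on LXR for growth.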